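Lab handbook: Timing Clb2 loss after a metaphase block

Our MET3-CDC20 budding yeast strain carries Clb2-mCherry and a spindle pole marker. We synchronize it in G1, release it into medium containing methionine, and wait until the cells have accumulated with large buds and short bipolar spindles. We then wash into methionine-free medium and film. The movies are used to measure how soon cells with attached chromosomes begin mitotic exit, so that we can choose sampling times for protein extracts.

Begin by considering what caused the arrest. After a long treatment with a microtubule poison, kinetochores have to be recaptured, and APC/C often switches on before that job is finished. Falling Clb2 then cannot distinguish checkpoint satisfaction from slippage, and Mad2 must be followed in the same cells. Here the block comes from shutting off Cdc20 expression. Microtubules remain intact and chromosomes attach while the cells wait, so the standard Clb2 analysis is appropriate.

1. Define time zero as the change to methionine-free medium. This is when Cdc20 expression is allowed to resume, and it gives movies and extracts a common clock.

2. Image every two to three minutes at constant temperature and exposure. Frames must be close enough to resolve the start of degradation.

3. Outline mother and bud together, subtract background, and average the mCherry signal. Including both compartments keeps movement of the nucleus through the neck from looking like protein loss.

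4. Smooth each trace and mark the beginning of its sustained decline. A single low frame may be noise or a focus shift, whereas a continuing fall reports APC/C activity.

5. List cells that stay blocked or lose only part of their signal separately. Mixing them with complete responders would blur the timing and conceal a poor release.

6. Report the median onset and its spread, and place extract samples before, within and after that window. The spread tells you how mixed each sample will be.

Record the result as the onset of exit from a metaphase with attached chromosomes. The lag after washing includes the time needed to make new Cdc20. No Mad2 imaging or correction for slippage is needed for this purpose.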